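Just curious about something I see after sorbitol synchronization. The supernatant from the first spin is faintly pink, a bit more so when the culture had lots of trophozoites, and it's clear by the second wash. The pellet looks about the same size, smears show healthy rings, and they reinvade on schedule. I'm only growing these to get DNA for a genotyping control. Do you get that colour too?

That faint pink is normal after sorbitol. It's hemoglobin released as the cells containing trophozoites and schizonts burst, because mature parasites make the red cell membrane permeable to sorbitol. More trophozoites therefore give more colour, and the pellet barely changes because most of it is uninfected cells.

With clear washes and healthy rings reinvading on time, there's nothing to change. For a genotyping control you can even skip synchronizing, and harvest when there are plenty of late trophozoites and schizonts, which give more DNA per parasite.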